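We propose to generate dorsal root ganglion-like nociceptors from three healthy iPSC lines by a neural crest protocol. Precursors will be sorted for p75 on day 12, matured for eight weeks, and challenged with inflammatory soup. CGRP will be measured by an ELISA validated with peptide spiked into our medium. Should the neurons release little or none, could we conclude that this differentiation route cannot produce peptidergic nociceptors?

Review. Most readers would question whether the assay can detect CGRP in this medium, but your spike validation answers that.

My concern is that every culture is reduced to a single population before its subtype is established. Where fate depends on messages from accompanying cells, purification can close off an outcome that the original mixture would have reached.

Your sort discards the p75-negative cells. If they support peptidergic development, release would be underestimated in all three lines, and you would blame the route for an effect of the sort. This is only a suspicion for neural crest cultures, but a negative result could not support your conclusion until it was checked.

The grounds come from iPSC-derived trigeminal placodes. These lose CGRP when isolated from the flat cells around them, probably because an unidentified fate signal is withdrawn. When the entire culture is replated, the neurons keep CGRP and release it in response to soup. Please add an unsorted arm modelled on that method: dissociate everything with Accutase and seed 200,000 total cells/cm² on Matrigel in medium with 2 µM forskolin. These conditions are not established for neural crest, so pilot the density, and give the sorted arm the same coating, density and medium. Compare CGRP staining in neurons and soup-evoked release. If the discarded cells matter, both should be higher in the unsorted wells.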